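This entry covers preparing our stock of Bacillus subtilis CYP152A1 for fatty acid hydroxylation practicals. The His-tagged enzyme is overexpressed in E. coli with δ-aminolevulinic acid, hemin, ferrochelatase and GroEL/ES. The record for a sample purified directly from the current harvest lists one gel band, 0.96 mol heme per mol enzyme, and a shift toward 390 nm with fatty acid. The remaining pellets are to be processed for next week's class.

Purify this harvest on the day of lysis. Heavy expression sometimes leaves about half of a CYP152 without heme despite supplements, and such batches benefit from holding the cleared lysate for 16 hours with 0.02 mg hemin per mg total protein. At 0.96 heme per enzyme, this batch has almost no vacant sites to fill.

1. Break the cells in 50 mM sodium phosphate, 300 mM NaCl and 20 mM imidazole, pH 8.0, and spin, because debris would clog the resin.
2. Bring the supernatant to 0.1% (v/v) polyethylenimine and spin again to remove nucleic acids.
3. Apply it straight to Ni-NTA, since waiting offers no useful gain.
4. Wash with 50 mM imidazole to release weakly bound contaminants, then collect the enzyme at 250 mM.
5. Exchange into 50 mM sodium phosphate and 300 mM NaCl, pH 7.5, because imidazole can bind the heme iron and distort spectra.
6. Record heme content, protein concentration and activity so that the class can dose the stock accurately.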